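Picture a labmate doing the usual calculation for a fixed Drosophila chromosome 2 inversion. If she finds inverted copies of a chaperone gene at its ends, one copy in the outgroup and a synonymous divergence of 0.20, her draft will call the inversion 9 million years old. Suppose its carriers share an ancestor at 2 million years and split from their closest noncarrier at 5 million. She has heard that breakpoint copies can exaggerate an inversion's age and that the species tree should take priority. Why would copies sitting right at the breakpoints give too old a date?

They start diverging when they are duplicated, which can be well before they sit at any breakpoint. A gene duplicates after the outgroup branches off, and an inversion later breaks between the copies and carries one to its far end. The result looks like a duplication made by staggered breaks, and the outgroup has one copy either way. Fixed Drosophila inversions break between duplicated genes several times more often than chance predicts. The evidence for the age gap itself is narrower, coming from synonymous divergence in a single gene pair.

Her arithmetic is right, but she should rebuild the analysis in this order.

First, she should map the carriers onto the dated species tree. The inversion normally lies between their common ancestor and their split from the closest noncarrier, here 2 to 5 million years ago. This step matters most, and it holds whether an older duplication or clock error explains her mismatch.

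Second, she should align the breakpoint regions with each other and with an uninverted genome, starting with BLASTN at an E-value of 1e-3 and word size 7. One inversion can carry both old and new duplicates, so each pair needs its own date.

Third, she should confirm with a gene family tree that both chaperones are co-orthologs of the outgroup gene. She can then apply T = K/(2r), where K is divergence and r is 0.0111 substitutions per site per million years, using synonymous sites for intact genes and noncoding sites for duplicated segments.

Fourth, she should compare each date with the bracket. A date inside it serves as a working estimate, but 9 million years is clearly outside. To clarify the order of events, she can inspect the closest noncarrier. Adjacent orthologs of both chaperones would show that the duplication came first, while a single copy would be inconclusive.

Her draft should give 2 to 5 million years for the inversion and, separately, about 9 million years for the chaperone duplication.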